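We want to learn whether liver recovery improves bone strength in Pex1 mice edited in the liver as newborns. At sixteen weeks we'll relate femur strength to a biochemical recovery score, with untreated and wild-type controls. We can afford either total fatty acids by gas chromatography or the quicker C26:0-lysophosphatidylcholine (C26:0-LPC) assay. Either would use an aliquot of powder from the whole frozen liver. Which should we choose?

Patchy editing between lobes would normally be a sampling worry, but powdering the whole organ averages it out. What matters more is that you are choosing between the sum of a substance's forms and just one of those forms. An individual form has its own traffic in and out, so it can stay put while the sum changes greatly. Taking both from the same tissue doesn't make them equivalent.

Total fatty acid analysis releases C26:0 from all the lipids that hold it. C26:0-LPC is a small fraction, influenced by phospholipid synthesis, acyl remodeling, biliary clearance and perhaps delivery from uncorrected tissues. After liver correction in this model, the hepatic total approaches wild type by about four months, along with histology and gene expression, while hepatic C26:0-LPC remains near untreated levels. Which process keeps it there is unknown. Scored by LPC, all your mice would seem unrecovered, and you might conclude that any gain in bone strength had nothing to do with the liver.

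Choose total fatty acids. Use hepatic C26:0 for the score, and ask for phytanic and pristanic acids in the same analysis, since these come from the diet and a corrected liver should clear them. After checking that the age-matched controls separate, score each mouse as (untreated mean − its value) / (untreated mean − wild-type mean). Keep the spare powder for confirming editing, and if you later add C26:0-LPC, analyze it as a separate variable without averaging it into the recovery score.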